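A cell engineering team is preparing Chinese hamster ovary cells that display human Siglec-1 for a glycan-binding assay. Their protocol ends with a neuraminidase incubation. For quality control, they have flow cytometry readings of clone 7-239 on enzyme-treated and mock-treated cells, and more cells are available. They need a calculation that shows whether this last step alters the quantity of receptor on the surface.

Estimate abundance with clone 7D2, and compare 7-239 against it to assess access. Titrate both on each preparation and stain separately.

To see why, approximate background-subtracted median fluorescence as F = k × N × a. Here k is a probe's brightness factor, N is surface receptor number, and a is the fraction labeled. Dividing treated by mock cancels k:

R = (N treated / N mock) × (a treated / a mock).

Reading R as expression assumes that a is constant. For 7-239, sialic acids on the same membrane lower a despite nanomolar binding, so digestion can raise R while N stays fixed. For 7D2, although it also blocks ligand, a changes little, and R approximates the abundance ratio.

Both clones see the same N, so it cancels in U = R(7-239) / R(7D2). This is an uncalibrated unmasking index. Reproducible values above one, with R(7D2) near one, indicate similar abundance and greater access.

The reference's stability is supported only in one mouse line. Validate it in hamster cells by surface biotinylation and immunoblotting, especially if both signals increase substantially.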